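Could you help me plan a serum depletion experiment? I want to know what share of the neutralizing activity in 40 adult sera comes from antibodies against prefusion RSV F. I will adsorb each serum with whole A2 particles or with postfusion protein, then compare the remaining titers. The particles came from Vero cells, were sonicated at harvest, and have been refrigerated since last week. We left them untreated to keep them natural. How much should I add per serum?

Most people would titrate that stock until depletion levels off, but it would leave prefusion-specific antibodies behind and understate their share. F refolds irreversibly without any treatment. Little prefusion F may survive sonication, and almost none survives three refrigerated days.

Use fresh particles, scraped and clarified cold without sonication. Starting around 60 hours after infection, choose the harvest with the highest ratio of AM22-reactive (prefusion) to motavizumab-reactive (total) F. Adsorb that day, or fix immediately in about 0.05% formaldehyde for 12–24 hours at room temperature, then dialyze into high salt. Evidence is limited, so recheck both signals and verify inactivation separately.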